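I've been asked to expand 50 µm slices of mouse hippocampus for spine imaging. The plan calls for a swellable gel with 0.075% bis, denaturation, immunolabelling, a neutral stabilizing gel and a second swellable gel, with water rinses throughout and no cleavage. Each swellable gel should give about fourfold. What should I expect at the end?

Multiplying four by four assumes that materials formed inside one another stay independent. But an earlier material can keep unused attachment points, and the later one then grows onto it.

Here those points are vinyl groups on half-reacted bis, which rinsing can't remove. The resulting bonds probably restrain swelling, so I may get under 16-fold, or distorted spine necks. I can't calculate by how much.

I'll use up the vinyl groups between castings with 0.2% APS and 0.2% TEMED in water, without monomer, rocking for 2.5 hours at 37 °C. Two 30-minute water washes follow, one at 37 °C and one at room temperature. I'll do this before labelling and again after the stabilizing gel, checking that fluorescence survives, and measure the benefit against an adjacent untreated slice.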